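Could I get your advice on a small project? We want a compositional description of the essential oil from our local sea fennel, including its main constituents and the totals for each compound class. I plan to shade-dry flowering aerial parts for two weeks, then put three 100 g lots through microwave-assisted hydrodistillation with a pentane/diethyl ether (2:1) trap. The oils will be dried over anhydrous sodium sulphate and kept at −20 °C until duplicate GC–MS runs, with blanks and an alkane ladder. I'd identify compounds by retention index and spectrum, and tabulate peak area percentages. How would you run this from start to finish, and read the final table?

In microwave-assisted hydrodistillation, the microwaves mainly heat water, both in the flask and in the soaked tissue. The oil ducts rupture, steam carries the volatiles over, and your solvent trap retains them. Since polar molecules absorb microwaves better, I did wonder whether oxygenated compounds would be favoured enough to distort your class totals. But the oil is a tiny fraction of a water-dominated mixture, and absorbed energy is quickly shared as heat. What distils still depends on volatility and water solubility. Proportions can shift somewhat between methods, but there is little reason to expect a grossly skewed profile, so I'd go ahead as planned.

Record the site and date, keep a voucher specimen, and chop the dried plants just before extraction. Soak each 100 g lot in the same volume of water, and distil at fixed power until no more oil collects, using that duration for all three. Dry the extracts, remove the solvent gently to spare the monoterpenes, weigh for yield, and freeze in sealed amber vials.

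Inject diluted oils on a 5% phenyl column, ramping from about 60 to 246 °C at 3 °C per minute, with the blanks and alkanes under the same programme. Accept an identification when the spectrum matches and the retention index falls within roughly ten units of the reference. Average the duplicate injections, then report the mean and standard deviation of the three lots.

List compounds in elution order, with subtotals for monoterpene hydrocarbons, oxygenated monoterpenes, sesquiterpenes, phenylpropanoids and others, plus the total identified. Monoterpene hydrocarbons will probably lead, especially limonene, γ-terpinene and sabinene, although thymol methyl ether or dillapiole can be prominent in some populations. Read the percentages as shares of total peak area, and describe your oil by its largest constituents and class totals, naming the drying and distillation methods.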